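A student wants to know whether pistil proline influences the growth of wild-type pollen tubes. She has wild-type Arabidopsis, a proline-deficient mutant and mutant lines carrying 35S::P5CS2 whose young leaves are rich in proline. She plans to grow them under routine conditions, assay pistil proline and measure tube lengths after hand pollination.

**Why might routine watering and discarding weak lines fail?** The transgene can become silent at flowering, leaving no line with proline-rich flowers.

**What should she do instead?** She should apply 100 mM NaCl twice weekly from the start of flowering until she finishes, keep treated and untreated plants of every genotype, and use flowers formed during treatment.

**When can she interpret tube growth?** Pistil proline in treated transgenics must clearly exceed that in treated mutants and approach untreated wild type. Evidence is thin, and floral recovery need not include pistils.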